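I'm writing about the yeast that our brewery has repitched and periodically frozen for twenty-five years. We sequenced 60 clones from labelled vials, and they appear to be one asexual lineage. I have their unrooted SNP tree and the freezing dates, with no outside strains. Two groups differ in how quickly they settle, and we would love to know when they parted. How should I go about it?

A quick analysis could start the tree on the wrong branch and date your split within a mistaken history. TreeTime and ape's rtt select roots by regressing root-to-tip distance on date, overlooking the ancestry your clones share. Even with clocklike evolution, very roughly a fifth to two fifths of such fits may fail diagnostics, against a few percent when rooting is part of the dating. That guide rests on idealised simulations, so test your own fit.

First, and most importantly, infer root and dates in one model. With branch lengths as numbers of substitutions, use BactDating's `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. You could equally use treedater or LSD, provided they search for the root.

Next, run DiagnoDating's posterior predictive check. It asks whether substitutions simulated on your timed tree reproduce the observed mean, variance and maximum branch length, and the proportion of length on internal branches. Adjust for false discovery rate. Should it fail, examine outlying branches for recombination or rate changes.

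Finally, report the date of the two groups' common ancestor with its credible interval.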